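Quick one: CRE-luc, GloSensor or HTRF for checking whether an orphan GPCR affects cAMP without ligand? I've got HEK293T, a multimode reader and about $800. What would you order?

I'd order CRE-luc. It accumulates signal over hours, which suits weak constitutive activity. GloSensor is better for rapid changes after adding a ligand, while HTRF needs a TR-FRET-capable reader and could swallow your budget.

Get a CRE firefly reporter such as pGL4.29, a TK-Renilla plasmid, a small dual-luciferase kit and forskolin. Borrow the plasmids or find Addgene equivalents, since buying everything new could exceed $800. Useful controls are GPR3 for constitutive Gs activity and the D2 receptor with quinpirole for Gi.

In white 96-well plates, transfect about 20,000 cells per well with 50 ng reporter, 5 ng Renilla and 0, 1, 3, 10 or 30 ng receptor, topping up to 100 ng with empty vector. The next day, give triplicates vehicle, low forskolin (1 to 5 µM) or high forskolin (50 µM) in low-serum medium for five hours, then read. A DNA-dependent rise with vehicle suggests Gs. A fall with forskolin suggests Gi, which overnight pertussis toxin at 100 ng/ml should reverse. Keep all three conditions, since a receptor that activates both Gs and Gi can look inactive at a forskolin dose where they cancel.

Look at raw Renilla counts too, because overexpression can distort the ratio, and check surface expression before trusting a negative. CRE also responds to calcium and ERK, so confirm any hit with a direct cAMP assay.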